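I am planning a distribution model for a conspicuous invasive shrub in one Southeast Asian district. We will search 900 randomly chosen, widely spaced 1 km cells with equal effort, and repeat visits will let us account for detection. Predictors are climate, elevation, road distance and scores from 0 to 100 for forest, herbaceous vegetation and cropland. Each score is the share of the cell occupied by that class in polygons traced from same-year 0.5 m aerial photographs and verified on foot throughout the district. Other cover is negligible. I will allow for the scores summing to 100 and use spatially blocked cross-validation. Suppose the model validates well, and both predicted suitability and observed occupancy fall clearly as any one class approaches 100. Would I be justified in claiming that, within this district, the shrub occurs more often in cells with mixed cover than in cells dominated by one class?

Your claim depends on a middling score meaning that a cell really contains several kinds of cover. If the scores expressed a classifier's uncertainty, a uniform stand of ambiguous scrub could appear mixed. Yours are measured shares of area, traced at 0.5 m and checked on foot, so a cell scoring 50 for forest and 50 for cropland contains both. Same-year photographs leave little time for cover to change, and because other cover is negligible, low scores are not concealing towns or water.

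Could the shrub merely be easier to find in mixed cells? Even a conspicuous plant may show better along a field margin than inside forest. Equal effort and repeat visits give you the means to account for that through your detection model. Poor visibility would also struggle to explain a decline in open herbaceous and cropland cells as well as forest. Random selection removes the usual bias towards accessible places where the plant is already known.

Scores that sum to 100 cannot vary independently, and a model can draw misleading curves through impossible combinations. You are allowing for that constraint, and the decline appears in observed occupancy too, so it is not just an extrapolation. Wide spacing and blocked validation make it unlikely that one heavily invaded neighbourhood is producing the whole pattern.

Mixed cells may well lie nearer roads, suffer more disturbance or occupy particular elevations. Those possibilities would matter if you claimed that mixing cover causes invasion. They would leave intact the statement that the shrub occurs more often in such cells. Similarly, a mixed cell may simply be more likely to include one suitable patch, which would explain the association without making it false. You are not claiming greater abundance or a preference for edges.

Yes, given those results, I would be confident in the claim as you have worded it, for 1 km cells within this district. Go ahead with the design, and report the occupancy difference with its uncertainty.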